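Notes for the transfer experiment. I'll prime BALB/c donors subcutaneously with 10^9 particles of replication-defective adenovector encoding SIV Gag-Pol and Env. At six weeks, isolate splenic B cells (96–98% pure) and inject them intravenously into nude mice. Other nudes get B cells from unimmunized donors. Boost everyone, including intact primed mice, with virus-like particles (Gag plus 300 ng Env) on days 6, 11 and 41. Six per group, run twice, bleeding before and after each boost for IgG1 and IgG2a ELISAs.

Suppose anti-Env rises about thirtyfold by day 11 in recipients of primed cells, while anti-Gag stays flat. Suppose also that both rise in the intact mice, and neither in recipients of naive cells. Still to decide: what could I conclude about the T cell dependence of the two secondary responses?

If a conclusion of T cell independence proved wrong, the likeliest culprit would be primed T cells among the 2–4% impurities. Naive-cell recipients cannot reveal this, because they lack both memory populations. As a rough estimate, ten million transferred cells might include tens of thousands of CD4 cells, with tens to hundreds specific for the vaccine and only a fraction engrafting. These would have to drive a thirtyfold rise within five days of the first boost while leaving anti-Gag flat. That is unlikely, although expansion in nude hosts makes them more relevant by day 41.

Transferred plasma cells could also produce antibody without any recall. However, they would secrete from the outset, so the day 6 bleed should expose them, and they would hardly explain a sharp rise confined to Env after boosting.

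The negative Gag result is less secure. Intact mice show that the particles can boost anti-Gag, but not that enough Gag memory B cells survived transfer. Selective loss is not especially likely, since both specificities went through the same preparation. Presentation offers a simpler explanation: Env is displayed on the particle surface and can cross-link B cell receptors, whereas Gag is enclosed and available mainly from disrupted particles.

The supported conclusion is that the early secondary anti-Env response to these particles can proceed with little or no T cell help, while the anti-Gag response most likely requires it. This does not make Env priming T independent or exclude enhancement by helpers. CD4 depletion of recipients would tighten the Env claim, and restoring anti-Gag with primed CD4 cells would confirm its dependence.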